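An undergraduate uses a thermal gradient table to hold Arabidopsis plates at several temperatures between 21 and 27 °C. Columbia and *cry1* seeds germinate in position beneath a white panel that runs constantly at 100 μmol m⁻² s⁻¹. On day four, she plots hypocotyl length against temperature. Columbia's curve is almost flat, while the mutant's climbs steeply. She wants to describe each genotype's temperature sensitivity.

**1. Do these curves show that Columbia is generally insensitive to warmth?**

No, they describe one combination of intensity, schedule and day length. CRY1 masks the response when seedlings are warmed from germination in bright light without long nights. Every position on the table shares those lighting conditions.

**2. How can she reveal a strong response?**

She can lower the panel to about 10 μmol m⁻² s⁻¹, or keep 100 and precede four days on the gradient with four at 21 °C. A week of 8-hour days can also roughly triple warm length relative to cool, even at 150. She should compare endpoint means using 100 × (L27 − L21)/L21, with at least 30 seedlings per group and three biological replicates.

**3. Will *cry1* remain the stronger responder?**

With dimming or cool pre-growth, its percent increase should fall below Columbia's. This reversal is unexplained and thinly documented, so she should test both genotypes at several intensities. She should also report millimeters, because a tall baseline lowers percentages without proving that CRY1 promotes warm signaling.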